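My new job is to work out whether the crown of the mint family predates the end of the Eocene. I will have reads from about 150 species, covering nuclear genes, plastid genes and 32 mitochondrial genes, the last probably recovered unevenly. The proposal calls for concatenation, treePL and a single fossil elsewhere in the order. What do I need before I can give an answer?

The same reads can support nearly the same backbone and very different ages. For at least one plant family dated like this, the gap within a genome reaches 15–20 million years, much more than the bootstrap interval suggests. I don't know that mints are as sensitive, but such a gap could reverse my answer, so one tidy run won't do.

First, I'll keep the three genomes apart. Their backbones can conflict, and mitochondrial dates can come out far older.

Second comes the sample filter, which gets most of my attention because it is a demonstrated cause. In that family, going from about 15% to 50% of mitochondrial genes does little, whereas going on to 80% cuts the age by around 30%. Trying only two lenient cutoffs could therefore falsely reassure me. I'll require 5, 15 and 25 of my 32 genes, and date and bootstrap each set. The last may remove more than half my species. It changes sampling along with missing data, and I have no grounds to treat it as more accurate. If nuclear or plastid recovery is patchy, I'll use the same percentages to learn whether they matter there.

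Third, I'll take a modest gene set, with the taxa that define the crown and the calibrated node, and align it with and without a codon-aware tool. Both versions get branch lengths on the same topology and identical treePL settings. If the ages agree, I keep one alignment. If they differ by more than my intended interval, I inspect the alignments and start by re-dating everything under both.

Fourth, whatever that shows, I'll re-date one tree across defensible smoothing values and fossil bounds.

My table will show each age and interval, with the spread for choices that matter and a note of those that don't. I'll place the crown before the boundary only if the whole spread falls there.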